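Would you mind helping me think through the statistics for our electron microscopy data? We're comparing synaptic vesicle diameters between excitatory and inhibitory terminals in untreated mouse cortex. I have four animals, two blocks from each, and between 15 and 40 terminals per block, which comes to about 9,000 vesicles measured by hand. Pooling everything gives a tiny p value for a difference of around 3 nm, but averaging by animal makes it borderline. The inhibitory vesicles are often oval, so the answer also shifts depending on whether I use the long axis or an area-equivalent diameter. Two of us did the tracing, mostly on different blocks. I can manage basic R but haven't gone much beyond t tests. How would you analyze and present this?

I'd use the animal as the unit and run a paired t test, since each mouse supplies both terminal types. Average vesicles within terminals, then terminals within each animal and type, and run t.test(inhib, excit, paired = TRUE). If your borderline test was unpaired, pairing may sharpen it. The pooled p value is misleading because vesicles sharing a terminal or animal aren't independent.

- Use area-equivalent diameter for size and report aspect ratio separately, since the long axis mixes size with shape. State that you examined both diameters. Flattening depends on aldehyde fixation, and if you classified terminals by vesicle shape, reclassify them by synaptic symmetry or GABA labeling.
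- Have both tracers measure the same 200 or so vesicles of both types, blind to each other's results. A constant offset largely cancels if each traced both types in similar proportions, but different handling of ovals won't.
- Plot terminal means as faint dots colored by animal, with the four pairs of animal means joined by lines. Report the mean difference and its 95% confidence interval.

A mixed model accounting for animal, block and terminal, with the type effect allowed to vary by animal, is an alternative if sampling is very uneven, but will probably agree. If the interval remains too wide, more mice will help far more than more vesicles.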